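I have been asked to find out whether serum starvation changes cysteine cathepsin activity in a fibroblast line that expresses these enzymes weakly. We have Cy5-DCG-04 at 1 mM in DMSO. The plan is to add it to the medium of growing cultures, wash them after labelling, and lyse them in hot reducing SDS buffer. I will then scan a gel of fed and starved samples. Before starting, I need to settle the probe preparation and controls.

Does this stock need any treatment? Standard Cy5-DCG-04 is an ethyl ester, and that can cause trouble when it is added to a detergent extract containing little protease. The extract may not remove the ester efficiently, and most labelled bands can be unrelated proteins. For that job, I would first make the free acid with an hour in 10 mM NaOH and 10% DMSO.

My probe, however, goes onto living cells. The ester helps it get inside, where cellular esterases can remove the ethyl group. Hydrolysing it beforehand would give it an extra negative charge and probably hinder entry. Detergent only appears after labelling, when hot SDS stops the reaction.

I will therefore dilute the DMSO stock straight into the medium as planned. For both fed and starved cultures, I will pretreat a parallel well with the cell-permeable inhibitor E-64d, keeping DMSO equal throughout. After labelling, washing and lysis, I will load equal amounts of protein and compare the bands that the inhibitor suppresses. The probe can be used as supplied.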